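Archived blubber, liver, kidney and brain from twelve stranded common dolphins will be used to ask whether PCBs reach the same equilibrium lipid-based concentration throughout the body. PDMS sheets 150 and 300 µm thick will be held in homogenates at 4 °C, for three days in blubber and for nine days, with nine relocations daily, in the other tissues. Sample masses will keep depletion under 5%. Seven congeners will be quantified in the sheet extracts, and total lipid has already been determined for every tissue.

The PCBs in each extract come from two places: the polymer itself and the lipid that entered it during incubation. The second share varies by organ and cannot be inferred from total lipid. We provisionally anticipate weight gains around 0.3% in brain, twice that in the less fatty kidney, and 1% or more in liver and blubber. Left uncorrected, concentrations would be too high by anything from under a tenth to over a quarter, creating false organ contrasts that no common factor could remove.

Accordingly, every sheet will have two microbalance readings, one when clean and dry (m) and one after exposure, wiping, a short water rinse and drying. Its own relative gain, f, will enter C = A / [m(1 + Kf)], where A is the congener amount less the blank. K will be the congener's lipid/PDMS partition coefficient, defaulting to 23.

We will compare K × C within dolphins and show uncorrected values alongside. Agreement between thicknesses will confirm equilibrium. Because the anticipated gains are weakly documented and brain readings are noisy, triplicate sheets and procedural blanks will accompany each tissue.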